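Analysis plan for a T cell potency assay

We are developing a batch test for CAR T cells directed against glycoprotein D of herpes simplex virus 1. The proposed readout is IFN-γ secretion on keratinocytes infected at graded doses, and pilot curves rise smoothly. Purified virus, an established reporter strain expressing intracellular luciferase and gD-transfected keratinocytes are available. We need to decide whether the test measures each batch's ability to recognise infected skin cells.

The deciding question is whether the T cells respond without keratinocytes. Virions carry gD and accumulate with dose, so a batch might pass by reacting to particles alone. Evidence for this effect comes from few systems, and we will test it directly.

1. The primary analysis will use 50,000 T cells per well with purified virions at zero and 0.5–8 infectious units per cell. We will measure cytokines at 24 hours from gD-CAR, irrelevant-CAR and non-transduced cells, with anti-CD3/CD28 as the positive control. A response unique to the gD CAR will indicate virion recognition.

2. We will quantify supernatant genomes by qPCR at each infection dose and compare cocultures with genome-matched virion wells. Comparable secretion will mean that virions could explain the readout. We will not subtract the values, since additivity is unknown.

3. Coculture timing will follow gD staining of unpermeabilised keratinocytes, because permeabilised staining also counts antigen that the CAR cannot reach.

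4. After six hours of coculture with reporter-infected targets, we will divide supernatant luciferase by that from infected wells lacking T cells. A ratio above the non-transduced ratio will indicate recent lysis. Virus-free gD transfectants will separately test triggering by cell-bound antigen.

5. Lower viral load will not be scored as killing. We will transfer cell-free coculture medium to other infected keratinocytes, with and without cytokine-neutralising antibodies, to assess soluble inhibition.

6. To detect suppression by infection, we will express CD19 on the targets and test a CD19 CAR across doses. Falling secretion would suggest suppression. Virion stimulation might conceal this in gD-CAR wells, although such masking is unproven.

If virions activate the CAR, we will describe the assay as measuring responses to gD on cells, particles or both. Any claim of infected-cell recognition will require surface staining together with specific lysis.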